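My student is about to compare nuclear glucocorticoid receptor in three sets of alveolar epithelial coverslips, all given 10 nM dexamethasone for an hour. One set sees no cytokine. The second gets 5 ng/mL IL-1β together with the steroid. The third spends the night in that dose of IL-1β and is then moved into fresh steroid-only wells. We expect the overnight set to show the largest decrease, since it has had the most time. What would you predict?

I would expect all three sets to look much alike. The second lacks prior exposure, and the third leaves its cytokine behind when the coverslips move. IL-1β appears to need both a long lead time and continued presence to reduce nuclear receptor. Overnight treatment may deplete the receptor modestly, but you should not count on that to produce a nuclear deficit after transfer.

Have your student add a fourth set that spends the night in IL-1β and moves into dexamethasone plus 5 ng/mL IL-1β. That set should reach around 70% of the steroid-only intensity. Transfer every coverslip the same way, and include vehicle and cytokine-only controls.

Within each independent experiment, scale nuclear intensities so that the first set equals 100. Then calculate (fourth − third) − (second − first). A consistently negative answer means that the two exposures together inhibit more than their separate effects would predict.

This pattern has been characterized only narrowly, and small effects of either exposure alone remain possible, so report confidence intervals for every set.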